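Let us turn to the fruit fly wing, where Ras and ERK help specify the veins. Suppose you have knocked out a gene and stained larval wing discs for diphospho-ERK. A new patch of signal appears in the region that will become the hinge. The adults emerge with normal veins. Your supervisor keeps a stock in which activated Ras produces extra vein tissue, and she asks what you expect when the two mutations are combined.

Test the knockout with both activated Ras and a weak ERK allele before assigning a direction, and score staining specifically in the cells that make veins. Extra phosphorylation elsewhere need not increase that output. In worms, losing rskn-1 brightens the gonad loop yet suppresses activated Ras, whose small oocytes are linked to an earlier region, early pachytene. Your gene may behave differently, so read the wings. If its loss reduces Ras-induced veins and worsens vein loss with weak ERK, the gene promotes the output. The opposite pattern indicates an inhibitor.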